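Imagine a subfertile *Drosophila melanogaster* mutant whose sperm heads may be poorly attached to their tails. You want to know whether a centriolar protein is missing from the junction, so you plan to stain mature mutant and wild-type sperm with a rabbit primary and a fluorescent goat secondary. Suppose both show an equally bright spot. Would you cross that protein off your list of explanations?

Don't cross it off yet. Most goat and donkey IgG secondaries light up that very junction in mature fly sperm without any primary. Your mutant could lack the protein and still have a spot.

Repeat the comparison with a secondary made of chicken IgY or alpaca VHH, which avoids this background. For each genotype, image secondary-only and antibody-free slides identically, and look at the mature sperm, because spermatocytes and early spermatids can hide the problem. Check your primary separately against matched nonimmune IgG, and then compare the junctions using the new stain.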